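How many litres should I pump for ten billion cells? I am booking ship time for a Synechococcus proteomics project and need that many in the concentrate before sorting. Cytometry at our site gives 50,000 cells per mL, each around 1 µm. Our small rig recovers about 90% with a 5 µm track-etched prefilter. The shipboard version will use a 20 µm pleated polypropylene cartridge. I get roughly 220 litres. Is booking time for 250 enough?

Your arithmetic works, but the 90% belongs to the membrane rig. Polypropylene fibres can capture cells much smaller than the stated rating, pleated or otherwise. With a 20 µm cartridge, recovery could be around 60%, so 250 litres would yield only about 7.5 billion cells.

I would switch to 35 µm pleated polypropylene, which can roughly equal your membrane, and let the sorter remove the extra plankton. That rating rests on limited evidence, so measure before booking.

Send a culture diluted in seawater medium through the whole shipboard system at its intended flow, with replicate runs for cartridge and membrane. For each, multiply the cytometer concentration by volume to get total cells, then divide cells recovered by cells supplied. Cartridge recovery divided by membrane recovery should be close to one. If it is clearly lower, move up a grade. Confirm with a full volume of natural seawater, as debris can change what passes.

Then use litres needed = target cells / (cells per litre × measured recovery). Your 250 litres suffices only if recovery reaches 80%.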